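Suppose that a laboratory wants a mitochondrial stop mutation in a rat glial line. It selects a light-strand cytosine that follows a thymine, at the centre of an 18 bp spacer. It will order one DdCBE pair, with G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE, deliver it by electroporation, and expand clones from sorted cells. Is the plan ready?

The plan commits to one of two ways of mounting a divided enzyme. Where the substrate has two sides, these mountings can differ in which side they modify, probably because the assembled enzyme is presented differently.

In mouse cells, G1333 editors act best on a central cytosine when the C-terminal half is carried by the TALE recognising the complementary strand. This plan does the opposite. The rule rests on one mouse line, so in rat it is grounds for suspicion: the laboratory may screen many clones and find only weakly edited ones.

It should make its leading design G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE, and order the original as a comparison. Sequencing sorted cells after a week will settle the choice before any clones are grown. The better pair should then be checked across the mitochondrial genome against untreated cells. If off-target editing is high, a 3′ hammerhead ribozyme, T2A linkage or both should reduce it by lowering expression, with on-target editing measured again afterwards.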